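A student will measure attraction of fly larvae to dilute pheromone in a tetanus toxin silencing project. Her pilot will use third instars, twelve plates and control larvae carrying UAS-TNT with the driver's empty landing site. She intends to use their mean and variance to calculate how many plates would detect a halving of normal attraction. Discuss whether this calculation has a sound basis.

Model answer: The calculation treats a genetically modified control as normal. That fails when the modification itself lowers the response, as in a conditional mouse knockout whose inserted DNA disrupts the gene even in undeleted controls. In silencing work, driving inactive tetanus toxin can similarly reduce attraction, which would make the assumed normal value too small.

That problem requires the reference larvae to be expressing the protein. An empty landing site supplies no GAL4, so these larvae have no driver for their transgene. They are the appropriate non-expressing baseline.

She should therefore proceed. She can take half the pilot mean as the difference to detect, use the standard deviation among plates as the noise, and calculate the number of plates at her chosen power and significance level.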